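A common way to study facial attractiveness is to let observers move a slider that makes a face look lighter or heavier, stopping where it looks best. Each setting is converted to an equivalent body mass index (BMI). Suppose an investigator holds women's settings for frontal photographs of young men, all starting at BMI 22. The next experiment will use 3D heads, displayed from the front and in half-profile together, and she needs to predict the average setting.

She should take the photographic mean and add about 1.4 BMI units. Reusing the old mean is tempting, but preferred facial weight depends strongly on stimulus format, even when the men and the slider range are identical. Expect photographs to be slimmed to roughly 21 and two-view 3D heads to stay near 22, so that the apparent preference for slimming disappears. Changing the raters, or the men used to build the transform, matters far less. Existing two-view 3D data from other raters would therefore be a better anchor than her own photographs.

To measure the difference, have each observer adjust both formats in randomized blocks, and calculate offset = mean of (3D setting − photograph setting). Test each format against 22 before pooling. Because careless responses also average to the slider's midpoint, inspect individual trials before calling a central mean a preference.

The figure of 1.4 rests on limited evidence from young white men's faces, and needs remeasuring for other faces or starting weights. Its cause is unknown, and neither format is known to reflect real life better.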